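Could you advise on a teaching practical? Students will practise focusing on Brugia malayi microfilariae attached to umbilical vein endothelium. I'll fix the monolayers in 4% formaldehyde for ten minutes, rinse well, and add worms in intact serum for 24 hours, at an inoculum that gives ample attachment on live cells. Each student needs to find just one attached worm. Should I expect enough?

You're letting a chemically treated material stand in for a natural one, and such substitutes can add to the response themselves. Fixed endothelium can bind ten or more times as many microfilariae, perhaps because its surface changes. That could conceal a contribution from living cells. Experience varies among labs, so someone measuring that contribution should check against verified azide-inactivated monolayers.

The error needs a comparison, however, and you only have a minimum to reach. If fixation leaves binding unchanged, you have plenty, and if it raises binding, you still have plenty.

Expect enough worms. Fix for your ten minutes, rinse, and use the usual inoculum, with no additional control wells.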